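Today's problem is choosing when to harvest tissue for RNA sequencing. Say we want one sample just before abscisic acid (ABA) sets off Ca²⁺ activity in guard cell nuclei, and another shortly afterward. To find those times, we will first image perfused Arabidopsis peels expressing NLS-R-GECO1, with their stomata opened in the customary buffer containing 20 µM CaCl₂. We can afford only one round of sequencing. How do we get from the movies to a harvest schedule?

Your schedule rests on knowing which peaks belong to ABA. If you keep the opening buffer flowing, guard cell nuclei in these peels fluctuate before the hormone ever reaches them. Take the first peak after the switch as the onset, and you risk spending your sequencing budget on a time set by background activity.

That background depends on the 20 µM CaCl₂. So open the stomata in full buffer, for 3 h in the light, but record your baseline in the same buffer with the CaCl₂ left out. This largely prevents the early fluctuations, while activity still appears after ABA.

Take a frame every 10 s, through 5 min of baseline and 45 min of 20 µM ABA, and then confirm the sensor's response with 100 mM CaCl₂. Run vehicle switches as well. Plot (F − F₀)/F₀, with F₀ as the baseline mean, and find when the ABA traces depart from the vehicle traces. Put your RNA peels through the same buffers and hormone treatment, and harvest on either side of that time.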